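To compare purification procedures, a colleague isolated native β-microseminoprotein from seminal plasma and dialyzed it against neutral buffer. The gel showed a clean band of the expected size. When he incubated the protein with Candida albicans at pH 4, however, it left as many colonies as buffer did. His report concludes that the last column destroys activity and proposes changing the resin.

Retest the protein premixed with equimolar EDTA before changing the resin. Bound calcium can silence intact β-microseminoprotein even at pH 4, and neutral dialysis cannot be trusted to remove it. Run matched EDTA-only tubes, because the chelator can itself suppress yeast, and express killing as 100 × (1 − protein-plus-EDTA count / EDTA-only count). If killing appears, the column yields usable protein. To check that calcium was responsible, supplement separate rescued mixtures with 0.5 mM calcium chloride or magnesium chloride. Only calcium should cancel the effect.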